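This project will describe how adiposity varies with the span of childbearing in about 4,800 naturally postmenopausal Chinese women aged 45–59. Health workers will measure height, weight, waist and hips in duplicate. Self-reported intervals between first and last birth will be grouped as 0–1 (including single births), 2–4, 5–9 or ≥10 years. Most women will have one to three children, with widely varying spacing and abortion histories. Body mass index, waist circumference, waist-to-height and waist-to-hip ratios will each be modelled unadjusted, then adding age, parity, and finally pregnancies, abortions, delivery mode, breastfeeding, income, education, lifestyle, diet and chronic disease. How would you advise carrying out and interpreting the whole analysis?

Let's follow one woman. She gains weight in pregnancy, loses some, perhaps conceives again, and reaches our tape measure years or decades later, after menopause. We are therefore measuring lasting adiposity, which suits our descriptive aim, although her earlier weight may also have influenced her spacing.

Could span, parity and pregnancies be too entangled to separate? Varied spacing and abortion histories give us independent variation. Even if the other predictors explained 70% of the variation in span, standard errors would rise only about 1.8-fold, which 4,800 women can tolerate. We should check variance inflation and drop one count if pregnancies nearly equal births plus abortions, but general instability is unlikely.

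Our reference group needs a closer look, because it will consist mostly of one-child mothers. Crude contrasts therefore mix spacing with having another child, and parity-adjusted contrasts against that group lean on its few closely spaced mothers. We can check this by repeating the models among women with at least two births, using 2–4 years as the reference.

So we can proceed as planned. We average the duplicates, tabulate span against parity, and fit the staged linear models on the same women, treating parity categorically and reporting adjusted differences with confidence intervals. The age- and parity-adjusted model is our main description, since diet and chronic disease may be mediators or consequences. A gradient persisting among multiparous women supports an association with span beyond family size, whereas its disappearance points to parity or accompanying social differences. Neither result establishes causation.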